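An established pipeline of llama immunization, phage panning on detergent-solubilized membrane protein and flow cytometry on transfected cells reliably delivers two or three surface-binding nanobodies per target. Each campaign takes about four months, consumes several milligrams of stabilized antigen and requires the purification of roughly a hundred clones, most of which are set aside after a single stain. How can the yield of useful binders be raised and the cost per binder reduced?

Move selection for surface binding ahead of purification, since detergent panning also enriches clones against surfaces that intact cells never expose.

After one round on protein, pan once or twice on transfected cells, depleting on parental cells and switching host line between rounds. Then screen a few hundred crude periplasmic extracts by flow with anti-tag detection, mixing target cells with dye-labelled controls in each well. Sequence the positives and purify only 10 to 20, covering distinct CDR3 families.

Try this first on existing libraries, which needs no new llama. Deep sequencing of target and control outputs can recover rarer families. For GPCRs, also restain shelved clones with the exact purification ligand, and ideally a few others, each kept saturating through the washes. Some may bind cells only with a particular drug in the pocket.

For new campaigns, DNA priming with cell or protein boosts saves antigen and favours native epitopes, though titres are often lower. Immunizing with several targets together also spreads the animal cost.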